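Does a generous dose guarantee exposure? Bacteria inside a short tube implanted beneath a rodent's skin can outlast an antibiotic that works when the tube is laid open. Plugs of host cells probably block delivery. What counts, in any such test, is how much agent arrives at the target.

**Worked case**

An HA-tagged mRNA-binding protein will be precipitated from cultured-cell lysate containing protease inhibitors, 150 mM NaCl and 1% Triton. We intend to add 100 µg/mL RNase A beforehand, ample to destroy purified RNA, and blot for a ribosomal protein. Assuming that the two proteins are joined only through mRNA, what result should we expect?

This dose is judged on free material but used on packaged material. Purified RNA resembles bacteria on the opened tube, whereas cellular mRNA lies among proteins that probably can screen it. The ribosomal band may therefore remain at full strength, inviting the wrong conclusion that RNA is dispensable.

Such resistance to 100 µg/mL occurs at 150 mM NaCl, though how many baits show it is unknown. Before interpreting a persistent band, digest at 450 and 600 mM too, including a tube without RNase at every concentration. Divide each digest's partner/bait ratio by its control's. Provided that salt alone leaves the partner bound, a sheltered RNA link should give about one at 150 mM and lower values in high salt.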